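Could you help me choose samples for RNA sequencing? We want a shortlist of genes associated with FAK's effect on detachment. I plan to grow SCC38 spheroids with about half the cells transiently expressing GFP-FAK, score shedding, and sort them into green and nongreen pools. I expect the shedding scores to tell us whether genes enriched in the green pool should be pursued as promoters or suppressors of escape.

Add separate GFP-only spheroids of matching size and transfection efficiency before you sequence anything. GFP-FAK transfection increases shedding in this line, mostly among nongreen cells, so your comparison would cast FAK as a suppressor and measure genes against an altered reference.

For each transfection, calculate the share of cells detached in the entire culture and in each pool, then subtract the corresponding GFP-only share. Take the direction of the effect from the entire culture. Sequence both pools from both cultures, and build your shortlist by comparing each pool with its GFP-only counterpart.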